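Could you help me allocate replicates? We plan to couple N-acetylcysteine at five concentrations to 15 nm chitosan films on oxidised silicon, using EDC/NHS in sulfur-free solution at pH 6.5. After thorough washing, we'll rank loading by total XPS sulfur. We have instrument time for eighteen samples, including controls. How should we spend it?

Your allocation depends on whether one elemental total can stand for one kind of attachment. It can't when the reagent has a second place to bind, because both populations get counted. With chitosan this thin on gold, excess thiol appears to displace the film and bind the metal, so the richest sulfur signal can come from a damaged coating. There, you would have to budget for screening film integrity first.

Your support, however, is silicon oxide, which doesn't bind thiols, so that competition cannot arise. Go ahead with the sulfur ranking. Run three independently prepared films at each concentration and three thiol-free controls, and choose the lowest concentration at which the mean levels off.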